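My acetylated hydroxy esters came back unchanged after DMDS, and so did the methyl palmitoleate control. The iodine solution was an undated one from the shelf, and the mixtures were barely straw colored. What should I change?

Replace the iodine solution. Methyl palmitoleate should react readily, and a straw color suggests far too little catalyst. The mixture should stay distinctly red brown until you quench it.

1. Dissolve 60 mg of iodine crystals in 1 mL of fresh, peroxide-free diethyl ether.
2. Test the control alone, using about 50 micrograms in 50 µL hexane with 100 µL DMDS and 20 µL of the new solution. Leave it overnight at 40 °C under a PTFE-lined cap.
3. Add 0.5 mL hexane, shake with 5% sodium thiosulfate until colorless, and dry the upper layer over sodium sulfate.
4. Run the GC to 300 °C, since the adduct elutes much later than the parent. Look for m/z 362, with strong fragments at 145 and 217.

If the color holds but the control still fails, try fresh DMDS and check the block temperature. If it fades quickly, something is consuming the iodine, such as thiol in the DMDS.

Once the control works, you can dry down and reuse your unchanged samples, provided they are free of pyridine and thiosulfate. Try one first, because allylic acetates take days to react at room temperature even with good iodine, and mainly undergo substitution to give two isomeric thioethers. Those are better identified as TMS ethers of the hydroxy esters, before and after hydrogenation.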